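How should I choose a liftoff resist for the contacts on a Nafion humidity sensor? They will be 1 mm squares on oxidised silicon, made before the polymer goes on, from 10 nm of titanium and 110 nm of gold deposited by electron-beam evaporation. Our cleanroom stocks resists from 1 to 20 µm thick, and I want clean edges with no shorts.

Gold's poor grip on oxide is the common worry, but your titanium takes care of that.

The next thing to ask of any liftoff is whether the coating is much deeper when it arrives than when it is finished. A dilute liquid can drown a low wall and dry across it as one skin. That is probably why spin-cast Nafion is best started with 15–20 µm resist: a film as thin as yours would begin as about 40 µm of dispersion.

Evaporated metal, however, condenses directly from vapour. There is no liquid layer, so the 120 nm you deposit is all that the wall has to clear, and the ordinary margin applies.

Use 1–2 µm of a standard liftoff resist with an undercut profile. Develop, descum briefly, and evaporate both metals at normal incidence without breaking vacuum. Then soak in the recommended remover until the unwanted metal floats free, rinse and dry.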